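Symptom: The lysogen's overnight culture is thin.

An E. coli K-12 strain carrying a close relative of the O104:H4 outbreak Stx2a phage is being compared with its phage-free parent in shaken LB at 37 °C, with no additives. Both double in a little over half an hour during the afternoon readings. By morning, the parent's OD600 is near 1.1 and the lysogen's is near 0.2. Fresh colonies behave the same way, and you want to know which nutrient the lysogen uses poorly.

Likely cause: The culture grew and then lysed after you left. These prophages appear to induce unaided around entry into stationary phase, leaving roughly 10-30% of the parent's final OD despite a normal doubling time.

Diagnosis: Record all 24 hours and calculate 1 − final OD/peak OD. Assay the exponential starter and final whole culture by qPCR, taking ΔCt as phage Ct minus chromosomal Ct. Subtract the starter's ΔCt from the final ΔCt to obtain ΔΔCt. A falling curve with a large 2^(−ΔΔCt) supports induction. Confirm death with viable counts, and prophage retention in survivors with colony PCR.

If you still suspect nutrition: Repeat both measurements in minimal medium on each carbon source, fitting the second growth phase if LB carryover creates two. Defects that do not follow phage copy increases suggest a separate metabolic cost.

Limits: The explanation is inferred from few strains, and the trigger is unknown. Other Stx2a phages may differ, as uninduced 933W lysogens can release no detectable phage. After changing phage, host, or aeration, run a pilot curve and measure phage release.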